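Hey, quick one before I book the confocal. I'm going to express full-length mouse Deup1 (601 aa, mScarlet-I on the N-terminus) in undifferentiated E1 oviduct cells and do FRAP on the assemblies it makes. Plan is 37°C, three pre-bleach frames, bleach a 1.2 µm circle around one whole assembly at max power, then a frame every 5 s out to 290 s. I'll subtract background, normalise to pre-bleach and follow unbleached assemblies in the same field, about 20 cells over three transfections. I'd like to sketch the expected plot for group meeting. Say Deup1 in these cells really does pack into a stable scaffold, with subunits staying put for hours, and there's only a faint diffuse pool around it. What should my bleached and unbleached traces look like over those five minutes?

Your signal counts fluorescent mScarlet-I in the spot, so it can rise without any scaffold exchange. Diffuse protein will refill the circle within seconds, and a little fluorophore may return from dark states or finish maturing. With a faint pool and only five minutes, I'd roughly estimate a few percent altogether, far short of convincing recovery.

The tag could also alter packing, but mScarlet-I is monomeric, and it would have to shorten residence from hours to minutes to change your plot. That's unlikely, and you're assuming a stable scaffold in these cells anyway.

What would you see if there were no stable scaffold? Usually you'd get substantial recovery, but bleaching a whole assembly tests only exchange with its surroundings. An internally fluid assembly that takes up subunits slowly from a sparse pool could also stay dark. That limits the reverse inference without changing your prediction, and half-bleaching a larger assembly would separate the two.

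So sketch both traces at 1.0 for the three pre-bleach frames. Drop the bleached trace to its floor, say 0.1 to 0.2 depending on bleach depth, allow a tiny early rise, and keep it essentially flat to 290 s. As a rough guide, a two-hour residence time replaces only 4% of subunits in that window. Keep the unbleached trace near 1.0, perhaps sagging slightly from imaging, and use it to correct the bleached one. You shouldn't expect a measurable recovery half-time, and the data would show stability over minutes rather than prove hours.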